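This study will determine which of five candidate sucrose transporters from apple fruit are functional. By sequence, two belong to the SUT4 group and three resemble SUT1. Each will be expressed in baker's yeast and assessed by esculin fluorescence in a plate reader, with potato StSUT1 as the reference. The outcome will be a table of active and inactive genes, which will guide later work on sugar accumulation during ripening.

A single pass at the standard 1 mM esculin could wrongly list the two SUT4 candidates as inactive. Potato StSUT4 in yeast can sit at background at that concentration yet show clear uptake at 8 mM, while the high-affinity reference succeeds at both. Whether the apple proteins behave this way needs checking, particularly as results vary among laboratories.

1. The SUT4 candidates will start at 8 mM esculin, fully dissolved in 25 mM phosphate buffer at pH 5, avoiding high calcium. This is a starting value, not a known optimum. The SUT1-like candidates will use the ordinary 1 mM assay.

2. One initial plate will carry both SUT4 candidates, StSUT1 and empty vector at 1 and 8 mM. Each combination will be tested without competitor and with 20 mM sucrose, glucose or sorbitol, added separately during uptake.

3. Cell pellets will be resuspended in 200 µL of uptake solution and shaken for 60 minutes at 30 °C. They will then be spun at 1,300 × g for five minutes and washed twice with 200 µL of phosphate buffer.

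4. Fluorescence will be read at 367 nm excitation and 454 nm emission, divided by OD600, and compared with vector cells given the same esculin concentration.

5. A candidate will count as active when it exceeds vector and is specifically inhibited by sucrose. We expect sucrose to remove about half the signal, and glucose or sorbitol about a tenth.

6. Failure of StSUT1 will send us back to troubleshoot the assay. A candidate that stays blank while StSUT1 works will be examined for plasma membrane localisation and then tested with radiolabelled sucrose before being called inactive, since some functional sucrose transporters do not carry esculin.

Each active gene will be reported, and studied further, at the lowest concentration that meets the criterion in step 5.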